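Can repeating a test expose its bias? The bacterium *Stenotrophomonas maltophilia* can read positive with one commercial oxidase test and negative with another, changing the name that identification software assigns. Nobody knows why. Repeats with one product merely confirm that product's behaviour, as repeats within any single source do.

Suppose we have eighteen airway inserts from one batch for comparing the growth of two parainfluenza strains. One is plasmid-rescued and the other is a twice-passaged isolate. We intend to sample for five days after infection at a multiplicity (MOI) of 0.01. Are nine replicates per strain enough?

Each group depends on one differently made preparation, so its peculiarities will recur in every replicate.

- The oxidase product corresponds to the virus stock.
- Repeat tests corresponds to extra inserts.
- The wrong name corresponds to a false verdict of low fitness.

The match is only a pattern, and the remedy comes from influenza. There, a passaged isolate can underperform at 0.01 and 0.1 yet match rescued virus at 0.001, probably because of defective interfering particles. Parainfluenza needs checking before we trust 0.01.

Spend the eighteen inserts on three per strain at each of those doses, with 0.001 designated primary. Analyze log titers for a strain-by-dose interaction, allowing for repeated sampling. A shortfall restricted to higher doses probably belongs to the stock.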